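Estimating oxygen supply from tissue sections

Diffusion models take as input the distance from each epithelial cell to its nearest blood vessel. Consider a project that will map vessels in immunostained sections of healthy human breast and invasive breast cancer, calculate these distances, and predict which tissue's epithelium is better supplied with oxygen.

The customary starting point is a CD31 map. Yet healthy lobular capillaries can show CD36 without detectable CD31, while cancer vessels remain visible, making healthy epithelium seem falsely remote from blood. Laboratories obtain differing results, so first co-stain several sections for both markers and laminin. Accept CD36-only profiles that have both a laminin sheath and a lumen. Where CD31 finds nearly every capillary, keep the original map. Where it does not, the best opening bet is to map confirmed vessels with either marker and recalculate the distances before modeling oxygen.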